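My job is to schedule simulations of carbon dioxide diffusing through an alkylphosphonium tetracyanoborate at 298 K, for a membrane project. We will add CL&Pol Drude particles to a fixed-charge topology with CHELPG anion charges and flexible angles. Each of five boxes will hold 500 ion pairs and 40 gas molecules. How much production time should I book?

Having too few solute trajectories is the obvious worry, but 200 molecules should average well.

Less obviously, parameters fitted from outside a molecule are moving into a more responsive model. Such fits barely constrain interior sites, and polarization probably enlarges the resulting field errors. Here those sites are boron and carbon. Whatever the true mechanism, polarizable CHELPG tetracyanoborate can aggregate, with ions diffusing roughly four to seven times too slowly despite reasonable fixed-charge behaviour. I would overbook the machine, and might underestimate gas mobility too.

So the first booking is a neat-liquid pilot with atomic dipole moment corrected Hirshfeld (ADCH) anion charges, symmetrized, totalling −1 and entered before the Drudes. I'll scale Lennard-Jones well depths between cations and anions only. Once density and ion diffusion match experiment, with no growth in close anion contacts, I'll add the gas, find when its motion becomes diffusive, and book production runs many times that long.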